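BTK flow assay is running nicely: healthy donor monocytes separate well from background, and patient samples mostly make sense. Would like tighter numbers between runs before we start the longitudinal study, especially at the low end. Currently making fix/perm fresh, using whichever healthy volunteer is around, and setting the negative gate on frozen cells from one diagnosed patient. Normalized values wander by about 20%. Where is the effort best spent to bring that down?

Put the effort into replacing the rotating healthy volunteer with one frozen reference. If you normalize to that person, differences between donors go straight into every patient's result.

Take one large draw and freeze enough single-use aliquots for the whole study, plus half again. Match the format to your samples, using cryopreserved PBMCs for PBMC assays, or fixed, lysed blood at minus 80°C for whole blood once you've checked that BTK staining survives. Bank a second donor and a low-expressing sample as independent controls, since the reference cannot report on its own error.

After that, I'd work in this order:

- Tighten the background measurement, which matters most at the low end. Frozen cells from one patient may not match fresh samples, so run an isotype control on each sample and check its T cells, which lack BTK, as an internal negative. Keep the patient cells as a specificity control, provided their variant leaves no protein. Splice-site variants, like missense ones, can leave some even when listed as null, so if your patient has either, compare their monocytes once with those from a confirmed deletion null.
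- Report background-subtracted monocyte median fluorescence relative to the reference. Percent positive swings with small gate movements in dim samples, so reserve it for bimodal patterns, such as carriers.
- Reserve one lot of titrated antibody and one of fix/perm, and hold cell number, timing, temperature and delay from blood draw constant. Fresh working solution is fine, but switch to a commercial kit if you make it from scratch.
- Set the cytometer to fixed bead targets each run, and collect at least 5,000 monocytes.

Before starting, run the banked samples in triplicate on five days. Scatter within a day points to handling, while shifts between days point to reagents, thawing or the instrument. A CV of 10 to 15% is a sensible goal. Near background, judge absolute scatter instead and set a quantification limit.

If variation stays near 20%, freeze each patient's visits and stain them together, which removes run differences from the comparison you care about most.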